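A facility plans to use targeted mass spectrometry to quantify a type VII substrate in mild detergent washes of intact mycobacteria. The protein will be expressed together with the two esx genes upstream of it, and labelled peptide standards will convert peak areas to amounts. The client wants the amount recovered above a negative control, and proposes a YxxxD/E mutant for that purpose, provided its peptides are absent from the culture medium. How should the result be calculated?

Fractionation divides the protein into released material S, extractable material E and material remaining in cells C. The requested quantity, per equal biomass, is E(intact) − E(control). This recovers the full extractable amount only when E(control) is near zero, and S(control) = 0 does not imply that.

Indeed, for one ESX-5 substrate expressed in Mycobacterium marinum, a motif mutation abolishes S while E persists. Subtracting such a mutant removes real signal, whichever instrument reads the extract. Deleting the upstream esx pair makes both S and E undetectable on blots while C remains detectable. The pair deletion is therefore the default control.

Process both constructs together. TCA-precipitate the medium, rotate intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature, and separate extract from cells. Remove detergent before injection and measure all three fractions, following GroEL for lysis.

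Because this substrate is different, dilute the intact sample to match the control's C, and look for E above background only in the intact sample. If that fails, try a secretion system mutant. When it holds, report E(intact) − E(pair deletion) as extractable protein.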